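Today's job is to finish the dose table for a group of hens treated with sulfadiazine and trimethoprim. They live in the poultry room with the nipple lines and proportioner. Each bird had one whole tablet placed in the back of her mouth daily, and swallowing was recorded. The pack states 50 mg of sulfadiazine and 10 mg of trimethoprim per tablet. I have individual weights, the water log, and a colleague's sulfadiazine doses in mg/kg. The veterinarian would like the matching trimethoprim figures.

Deriving one drug from its partner goes wrong when a concentrated stock passes through a pump and drinking lines. Most of the trimethoprim can be lost along that route while the sulfonamide gets through, so both would need assaying at the nipples.

These hens swallowed whole tablets, though. Both ingredients entered the bird together, and the plumbing had no part in delivering them. I can use the pack's 5:1 ratio as usual.

I'll confirm each day's tablet against the record, then check my colleague's figures as 50 mg divided by body weight in kg. Dividing those by five gives trimethoprim. For a 2 kg hen, that makes 25 mg/kg of sulfadiazine and 5 mg/kg of trimethoprim daily, matching 10 mg divided by 2 kg.

I'll do that for every bird, add the group mean and range, and describe the values as administered doses based on labelled tablet content. I don't need the water log or any water samples, so the table can go out this afternoon.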